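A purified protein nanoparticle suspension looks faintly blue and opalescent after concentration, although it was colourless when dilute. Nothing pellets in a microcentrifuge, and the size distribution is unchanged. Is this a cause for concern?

No, this is almost certainly normal. Protein nanoparticles are large enough to scatter light appreciably, and they scatter blue more strongly than red, so a concentrated suspension develops a bluish opalescence (the Tyndall effect). The dilute sample simply scattered too little for you to see. Concentrated viruses and virus-like particles commonly look like this, and may appear slightly yellow with the light behind them. With no pellet and an unchanged size distribution, you have good evidence against aggregation and can carry on.

The main practical consequence is that scattering inflates A280, so you may overestimate the concentration. Record a spectrum out to 400 nm, and if there is appreciable signal above 320 nm, use your instrument's scattering correction or measure by BCA instead.

Store it under your usual conditions, and test a small aliquot before freezing the whole batch at this concentration. I would only investigate if it turns milky, develops flecks or a pellet, or shows increasing size or polydispersity over time. In that case, store it more dilute and concentrate just before use.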